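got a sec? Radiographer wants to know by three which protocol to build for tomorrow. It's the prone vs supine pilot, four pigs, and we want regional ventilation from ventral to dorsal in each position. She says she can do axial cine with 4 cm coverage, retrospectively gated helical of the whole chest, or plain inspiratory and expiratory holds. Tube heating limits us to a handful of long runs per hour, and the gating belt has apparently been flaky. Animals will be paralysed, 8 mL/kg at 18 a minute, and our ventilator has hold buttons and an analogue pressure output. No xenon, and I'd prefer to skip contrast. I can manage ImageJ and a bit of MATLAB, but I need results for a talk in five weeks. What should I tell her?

Tell her to build the inspiratory and expiratory holds, covering the whole chest. They show where the tidal volume goes, need no belt, spare the tube and are manageable in five weeks. Cine is better for filling rates, but 4 cm samples different tissue after turning, and gating adds needless risk.

Ask for 120 kVp, about 100 to 150 mAs, pitch near 1, roughly 1 mm slices and a smooth kernel, identical throughout. Take two pairs per position, each scan within a hold of about ten seconds.

Keep PEEP constant, recruit after positioning, then ventilate for 15 to 20 minutes before scanning. Start two pigs prone and two supine. Record the pressure output to confirm flat plateaus, and check today that the hold buttons last long enough. If they don't, clamp the tube at each phase.

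In ImageJ or MATLAB, segment the lungs, including any collapsed tissue, and calculate gas volume as voxel volume times HU divided by -1000. Split each scan into three ventral-to-dorsal bands of equal tissue mass, so they contain roughly the same lung, and subtract expiration from inspiration. The total should be near your delivered tidal volume.

For the talk, plot each pig individually and call the result regional tidal volume distribution from static holds.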